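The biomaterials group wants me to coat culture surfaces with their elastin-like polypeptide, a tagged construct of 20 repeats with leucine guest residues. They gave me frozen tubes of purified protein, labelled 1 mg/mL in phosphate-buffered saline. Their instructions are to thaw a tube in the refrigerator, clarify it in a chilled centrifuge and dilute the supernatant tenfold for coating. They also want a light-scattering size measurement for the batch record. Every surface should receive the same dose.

The dose depends on how much protein survives that clarification. Concentrated stocks of a short, hydrophobic ELP can come out of the freezer already holding micron-sized aggregates. Refrigeration may not remove them, because these chains can need much colder conditions to come apart than to assemble, potentially below freezing. Spinning would then remove product, and the label would overstate what remains. I need to sonicate before I clarify.

1. I will thaw one tube on ice and chill the buffer and cuvette. This kind of chain can assemble around 15–20 °C, so I must avoid leaving it on the bench.
2. I will set aside a little untreated stock. Experience differs between laboratories, and this portion will tell me whether our material has the problem at all.
3. Since coating needs a dilute solution anyway, I will bring the rest below 0.4 mg/mL now. Adding 2 mL of ice-cold buffer per milliliter gives about 0.33 mg/mL. I cannot count on dilution to dissolve existing clumps.
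4. I will bath sonicate on ice for an initial 30 minutes, topping up the ice so the bath never warms the sample.
5. I will measure unspun portions of the treated and untreated material by dynamic light scattering at 5 °C. Free chains should be under about 10 nm, while aggregates run to hundreds of nanometers or more. Measuring only a supernatant could give a reassuring size after much of the protein had been lost.
6. If large particles persist, I will add cold buffer, record the volume, sonicate again and remeasure.
7. Once the protein is dissolved, I will spin cold and finish diluting to 0.1 mg/mL.

The batch record will say to repeat the iced sonication whenever a concentrated tube is thawed. If the group later wants stocks above 1 mg/mL, I will test recovery on a small portion first.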